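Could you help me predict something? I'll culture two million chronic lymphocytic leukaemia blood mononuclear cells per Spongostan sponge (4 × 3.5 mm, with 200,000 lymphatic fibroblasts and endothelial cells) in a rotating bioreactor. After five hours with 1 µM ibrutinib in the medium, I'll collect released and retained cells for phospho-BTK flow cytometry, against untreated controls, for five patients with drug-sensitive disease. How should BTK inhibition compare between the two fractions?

The detail that stands out is the sponge's size, since retained cells could look protected if ibrutinib never reached the centre. But no cell is more than about 1.75 mm from a surface, and Spongostan is an open, highly porous gelatine foam. Your cells occupy only a few percent at most of its roughly 45 µl volume, so the pores remain mostly medium. A molecule of about 440 Da should diffuse that distance in roughly one to two hours, and movement of medium in the bioreactor will help. Binding to gelatine and cells may slow it somewhat, but the centre doesn't need to reach the full concentration.

Could the outer cells use up the drug? Even allowing a generous million BTK molecules per cell, two million cells contain only about 3 pmol, against 1,000 pmol of ibrutinib in each millilitre of medium. Ibrutinib also inhibits BTK at low nanomolar concentrations and binds covalently, so occupancy accumulates with time. Even after serum protein binding, 1 µM for five hours leaves a wide margin. Poor penetration is very unlikely to separate your fractions.

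I would therefore expect strong and similar BTK inhibition in released and retained cells from all five patients. Gate on viable CD19-positive, CD5-positive cells, fix both fractions promptly and in the same way, and measure phospho-Y223, the autophosphorylation site, since Y551 is phosphorylated by upstream kinases and can persist. Compare each fraction with its own untreated counterpart from the same patient. Stromal contact may give retained cells a higher baseline, so percentage reductions could differ a little even though both fall to about the same floor.

You will probably also recover more released cells after treatment, because ibrutinib weakens adhesion. Those that stay behind should have inhibited BTK too, and are most likely held by interactions that don't depend on it.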